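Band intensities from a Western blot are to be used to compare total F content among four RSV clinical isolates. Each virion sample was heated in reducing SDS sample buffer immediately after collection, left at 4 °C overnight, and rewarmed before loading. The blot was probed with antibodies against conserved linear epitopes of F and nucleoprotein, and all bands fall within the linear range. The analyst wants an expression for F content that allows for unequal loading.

Most people would first divide the F band by the nucleoprotein band, and here that is right. With load L and F content c per unit of nucleoprotein, the background-subtracted signals are aLc and bL. Their ratio is (a/b)c, so dividing by a reference isolate's ratio cancels the detection constants.

Refrigeration matters when unfixed clinical virions must retain prefusion F or infectivity, which calls for a brief hold near 20 °C unless cold tolerance is established. These samples were already denatured, leaving no prefusion shape to lose. Use the ratios as usual.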